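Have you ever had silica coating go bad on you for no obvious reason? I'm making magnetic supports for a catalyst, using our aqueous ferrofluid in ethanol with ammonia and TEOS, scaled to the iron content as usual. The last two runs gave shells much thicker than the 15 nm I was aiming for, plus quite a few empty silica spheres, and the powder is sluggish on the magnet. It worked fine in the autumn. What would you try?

My first suspect is that the ferrofluid has aged since autumn. Clumped cores offer less surface for the same iron, so the TEOS builds thicker shells and nucleates empty spheres, and the extra silica weakens the magnetic response.

1. Check the stock for sediment and run DLS, both in water and in your ethanol mixture. If the size has grown, sonicate and spin out the coarse material gently, or use fresh stock. If it only clumps in ethanol, renew the stabilizer.

2. Reassay the iron in the portion you actually pipette, especially after spinning. Settling can leave far less than the label says, which would particularly fit the sluggish powder. If it's a new batch stabilized with warm citric acid, the assay may also be counting iron dissolved from the cores. Check for iron in an ultrafiltrate, or measure the fluid's magnetic oxide content by magnetometry, and scale the TEOS to the cores actually present.

3. If the cores pass, use fresh TEOS, ammonia and ethanol. Partly hydrolysed TEOS and changes in water or base content alter nucleation. Match the autumn temperature too.

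The quickest test is three small parallel batches: one unchanged, one with fresh cores and one with fresh reagents. For the next full run, start with half the TEOS, diluted in ethanol and added over two hours, then check by TEM before adding more. Stir overhead, since a magnetic bar gathers the cores.

Repeated magnetic washes will remove empty spheres from your existing batches. If control stays poor, reverse microemulsion coating is more precise, though smaller in scale and usually needing hydrophobic cores.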